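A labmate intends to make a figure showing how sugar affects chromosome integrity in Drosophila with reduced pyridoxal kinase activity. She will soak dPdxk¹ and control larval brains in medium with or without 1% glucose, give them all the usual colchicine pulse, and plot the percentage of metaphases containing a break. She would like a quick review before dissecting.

The plan needs an arrest check, because glucose lets roughly two fifths of the mutant's mitotic cells retain spindles through that pulse. She should not use pyridoxal phosphate to fix this. It improves arrest but suppresses sugar-induced breaks, so it belongs only in rescue controls.

She should immunostain parallel brains from each group for tubulin. If spindles are absent, she can proceed unchanged. If they persist, she should give every group 1.7 mM tyrosine for the entire incubation, expect about half the resistance to remain, and verify that breakage is similar with and without it.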